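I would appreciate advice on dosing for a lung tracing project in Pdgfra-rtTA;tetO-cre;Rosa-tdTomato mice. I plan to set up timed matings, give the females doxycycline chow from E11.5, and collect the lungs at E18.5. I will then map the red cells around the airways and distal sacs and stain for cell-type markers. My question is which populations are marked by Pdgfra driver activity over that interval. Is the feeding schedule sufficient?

Put the pregnant females on doxycycline chow at E11.5 and keep them on it until collection, just as you propose. Maternal chow induces well during pregnancy, when the drug reaches the embryos through the placenta.

Feeding alone becomes a problem when labeling starts at birth. The pups then depend on milk for the drug, and bench experience in this strain's lung is that far fewer cells are labeled unless each newborn also gets a 100 mg/kg intraperitoneal injection. Your entire labeling window falls before delivery, so milk plays no part.

Include embryos of the same genotype from undosed mothers, and expect only rare red cells in them. Report efficiency as the share of Pdgfra-expressing cells that are tdTomato-positive. Put an endothelial marker in your panel too, because induction from mid-gestation in this strain gives a few percent endothelial cells among the labeled lung population. Interpret the map as labeling accumulated over the whole feeding period.

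Your schedule suits the question, so go ahead with maternal chow alone.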